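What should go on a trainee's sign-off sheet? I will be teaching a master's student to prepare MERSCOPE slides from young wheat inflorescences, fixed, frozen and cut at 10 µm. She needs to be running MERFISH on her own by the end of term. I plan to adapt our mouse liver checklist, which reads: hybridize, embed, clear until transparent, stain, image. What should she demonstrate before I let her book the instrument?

Best answer: Rewrite the clearing line first, or she will learn to reject usable slides. Young wheat sections like yours can still be seen after days of clearing, and they produce good MERFISH data anyway. Sign her off when she can do the following.

1. Mount spares, since transcript capture differs even between replicates.
2. Before hybridization, view autofluorescence in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and view it again at identical settings.
3. After embedding, digest in clearing buffer with proteinase K for one day at 47 °C.
4. Follow with one to four days in enzyme-free clearing buffer at 37 °C.
5. Recheck background on the run day, bleaching 3 more hours only if it is high.
6. Apply DAPI and PolyT, verify nuclear staining, image, and then choose among sections.

She may ask why wheat doesn't vanish as liver does. Probably its cell walls remain, because protease and detergent leave cellulose intact, though undigested cell contents might contribute. Her decision is the same under either explanation, so write on the sheet: "Clear on schedule, inspect, and image even when visible."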